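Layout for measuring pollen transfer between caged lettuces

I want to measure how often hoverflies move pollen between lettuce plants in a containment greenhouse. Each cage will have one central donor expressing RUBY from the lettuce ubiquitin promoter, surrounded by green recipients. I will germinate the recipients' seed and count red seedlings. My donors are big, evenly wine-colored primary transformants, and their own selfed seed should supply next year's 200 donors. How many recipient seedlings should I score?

Settle whether your donors can father anything before choosing a sample size. Evenly dark RUBY lettuce made with that promoter appears to be largely male sterile, despite strong growth and normal-looking yellow pollen. Finding no red seedlings might tell you nothing about hoverflies. Next year's stock is also at risk, since each plant may self only about 0–50 seeds.

I would remake the donors using the milder Arabidopsis ubiquitin 10 promoter with the pea RBCS terminator. Those plants usually set seed, and you can score pink offspring as carriers. Skip 35S because lettuce frequently silences it. Fertility has been examined in few plants, so hand-cross each candidate onto wild type and confirm that pigmented offspring appear. A donor hemizygous at one locus marks only half its offspring, so double the pigmented fraction to estimate its paternity.

To save your present lines, use them as females. Stagger wild-type sowings, dab their pollen on the red plants' stigmas from first bloom, label those heads, and harvest after about a fortnight. Expect tens of seeds.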